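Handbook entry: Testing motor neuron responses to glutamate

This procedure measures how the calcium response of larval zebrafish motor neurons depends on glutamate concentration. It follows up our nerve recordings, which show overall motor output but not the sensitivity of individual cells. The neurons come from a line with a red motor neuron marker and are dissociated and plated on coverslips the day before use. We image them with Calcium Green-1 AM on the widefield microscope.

In a whole larva, selective labeling depends on where the dye is applied. There, one removes just the skin and bathes the muscle for an hour, because motor axons are thought to carry dye inward. These cells are dissociated, so their somata are directly accessible, and the marker identifies them. Use ordinary culture loading.

1. Dilute the dye to 5 µM in recording saline with 0.02% Pluronic F-127, which helps disperse it.
2. Incubate for about 30 minutes at room temperature in the dark. Exposed cells load readily, and excess indicator buffers calcium.
3. Rinse and wait 20 minutes so that esterases can finish activating the dye.
4. Select cells in the red channel, because other cell types also take up the indicator.
5. Record a baseline and apply each glutamate concentration, washing between applications to allow recovery. Include saline alone to reveal flow artifacts.
6. Subtract background and divide each fluorescence change by its baseline, which reduces the effect of uneven loading. Plot the peaks against concentration.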